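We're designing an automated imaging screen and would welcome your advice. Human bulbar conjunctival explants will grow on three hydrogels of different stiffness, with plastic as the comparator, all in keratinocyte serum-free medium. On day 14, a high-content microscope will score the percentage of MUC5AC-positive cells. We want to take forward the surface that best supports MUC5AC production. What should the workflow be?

Rank the surfaces by a western blot for full-size MUC5AC, referenced to each donor's fresh cells. On plastic in your medium, outgrowths keep staining and releasing mucin at two weeks, by which time the transcript is beyond detection and lysates retain only a trace of full-size protein. Whether hydrogels show the same mismatch is unproven, so start with the blot and check the imaging score as you go.

1. Before plating, prepare dispase-isolated cells from every donor. Divide them among protein lysis, RNA extraction and staining. Without this baseline, you could select the best of four surfaces that all lose nearly everything.
2. Sample each surface on days 7 and 14. If a gel contains protein, keep it out of the lysate so that it does not distort loading.
3. Resolve reduced lysates on 3–8% Tris-acetate gels at 12 µg per lane. Integrate the MUC5AC smear in the 500 kDa region, divide by the micrograms loaded, and normalize to the donor's fresh sample. Leave smaller bands, MUC2 and MUC6 out of the ranking, because they are poor guides to their transcripts' decline.
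4. Measure MUC5AC mRNA by RT-qPCR, with CYC1, ATP5B, RPL13A and TOP1 for normalization.
5. Check the microscope's score using one donor's fresh cells and day-14 sister wells from each surface, including a no-primary-antibody control. Compare the fold drop in the positive fraction with the fold drop in mRNA. If the mRNA falls much further, imaging overstates production on that surface.
6. To track stored and released mucin, run a UEA-1 lectin assay on lysates and supernatants separately at both times, per unit of total protein. It cannot establish that the mucin is MUC5AC or freshly synthesized.

Advance the surface that retains the largest share of full-size protein, and state that share. If the smear has almost gone on all four, advance none as maintaining production.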